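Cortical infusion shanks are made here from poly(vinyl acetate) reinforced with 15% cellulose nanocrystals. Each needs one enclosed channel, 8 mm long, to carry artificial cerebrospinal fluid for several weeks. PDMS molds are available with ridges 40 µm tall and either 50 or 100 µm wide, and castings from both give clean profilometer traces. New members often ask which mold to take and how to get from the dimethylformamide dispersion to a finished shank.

1. Take the 50 µm mold. The wider channel can stick shut in the brain, even after pressing. Experience with the narrower one is limited, so monitor its flow.
2. Cast, then remove solvent under vacuum at 60 °C for a week.
3. Do not peel yet. Sandwich the mold and film in PTFE and press at 90 °C for an hour. This is the critical step: without it, a clean 40 µm groove ends up around 10–20 µm deep once sealed. No load is established, so use the lightest that keeps practice channels intact through bonding.
4. Press the cover on its casting slab so that both layers are treated alike.
5. Demold when cool. Wet brittle films with droplets to avoid cracks, then redry for 30 minutes at 60 °C under vacuum.
6. Soften both layers overnight in deionized water at 20 °C, align, and seal at 50 °C for 15 minutes.
7. Cut a sealed spare to measure its height, because earlier traces miss any loss.
8. Inject air into each immersed shank. Bubbles must appear only at the outlet, showing that it is open and sealed.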